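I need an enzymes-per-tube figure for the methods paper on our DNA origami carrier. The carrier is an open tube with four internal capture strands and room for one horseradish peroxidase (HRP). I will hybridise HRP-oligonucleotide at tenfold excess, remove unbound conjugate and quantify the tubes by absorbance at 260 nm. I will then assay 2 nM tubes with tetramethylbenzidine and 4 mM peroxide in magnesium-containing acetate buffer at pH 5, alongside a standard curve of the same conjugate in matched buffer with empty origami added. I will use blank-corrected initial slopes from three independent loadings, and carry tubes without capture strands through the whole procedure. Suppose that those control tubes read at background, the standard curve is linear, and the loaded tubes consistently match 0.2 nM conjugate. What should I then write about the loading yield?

Dividing 0.2 nM by 2 nM gives 0.1, which is tempting to report as 10% loading. But the numerator is an activity, and it becomes an enzyme concentration only if HRP inside a tube turns over as fast as the conjugate in my standards.

The background reading from tubes without capture strands argues against leftover conjugate and nonspecific sticking. Using the same conjugate accounts for activity lost on attaching the oligonucleotide, and linear standards with initial slopes make detector saturation or substrate exhaustion unlikely. Leftover staples could inflate the absorbance at 260 nm, but hardly tenfold after a purification that removes free conjugate.

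The empty origami accounts for effects of DNA on the bulk solution, yet the enzyme in those standards is still outside the tubes. A captured enzyme sits within a dense, negatively charged wall. At pH 5, tetramethylbenzidine is partly protonated and its oxidation product is cationic, so the wall could concentrate substrate, hold it away from the enzyme or retain product. Local pH may be lower too. With peroxide at 4 mM, a poor supply of reducing substrate could also favour enzyme inactivation. I cannot predict even the direction of the net effect. Full tubes working at a tenth of the free rate would give my result, as would 5% loading at twice the rate, and either would repeat across three loadings. The tenfold excess does not settle it, since entry into the cavity may be limiting.

I am confident of the activity figure, then, but have no measurement of occupancy. I will write, "Loaded tubes showed peroxidase activity equivalent to 0.10 free HRP conjugates per tube under these assay conditions; this is not a loading yield, because the specific activity of the enclosed enzyme is unknown." For the enzymes-per-tube figure, I will denature and digest a known amount of purified tubes and quantify HRP peptides by mass spectrometry, against conjugate standards mixed with empty origami and processed identically.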